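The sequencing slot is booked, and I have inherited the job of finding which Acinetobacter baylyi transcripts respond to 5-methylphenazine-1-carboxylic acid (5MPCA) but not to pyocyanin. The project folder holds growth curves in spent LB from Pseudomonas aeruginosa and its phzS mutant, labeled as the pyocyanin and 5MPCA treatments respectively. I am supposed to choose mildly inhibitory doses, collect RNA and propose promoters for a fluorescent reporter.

I should remake the treatment filtrate in E. coli carrying phzA-G, phzM and a late-frameshifted phzS before collecting any RNA. A Pseudomonas phzS mutant can lose pyocyanin without building up 5MPCA in overnight medium, for reasons still unresolved. My reporter could then respond to some other secreted product. This may not apply to every strain, and laboratories have had differing outcomes, so I will analyze the old filtrate too.

The construct is the critical piece. It needs constitutive expression, a low- to medium-copy backbone and the phzS frameshift at nucleotide 998. I cannot assume that dropping the gene would work. After sequencing, I will move the plasmid into fresh K-12 cells and prepare vector-only, phzA-G-only and complete-pathway strains alongside it. The last supplies my pyocyanin comparison.

Cultures will grow overnight in shaken LB at 30 °C. Selection keeps the yield up, so the antibiotic stays if A. baylyi tolerates it, with equal carryover everywhere. Harvest takes five minutes at 7,000 × g, followed by a 0.22 µm filter.

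Since color can mislead, I will combine samples with equal volumes of methanol for positive-mode LC-MS. The ions are m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin, with a 10 ppm tolerance. All three controls should be free of 5MPCA.

Immediately before exposure, I will bring each filtrate to 5 mM dithiothreitol to increase activity. This target also needs a reductant titration and a reductant-only sample.

The doses must come from new twofold series, starting at full strength because inhibition may fade below about half. I will match control dilutions for nutrient loss and aerate well, since anaerobic conditions abolish activity.

Only then will I extract RNA. Promoters induced specifically by the producer filtrate will be candidates for sensing the mixture of 5MPCA and its red derivatives, called pyorubin.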